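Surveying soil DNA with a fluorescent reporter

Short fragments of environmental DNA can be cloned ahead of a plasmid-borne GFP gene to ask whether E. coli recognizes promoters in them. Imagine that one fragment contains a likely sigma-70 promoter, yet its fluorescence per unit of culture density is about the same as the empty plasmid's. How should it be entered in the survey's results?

Enter it as unresolved for now. With chromosomal lacZ in E. coli, an empty reporter can give roughly double a fragment's own background, concealing weak activity. Whether GFP plasmids behave likewise is an open question, so test the promoter directly.

In each candidate −10 element facing GFP, substitute thymine for the −11 adenine and change nothing else. Measure the original, mutant and empty plasmids side by side in one host, from three or more independent cultures each. If the mutant is consistently dimmer than the original, change the entry to active.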